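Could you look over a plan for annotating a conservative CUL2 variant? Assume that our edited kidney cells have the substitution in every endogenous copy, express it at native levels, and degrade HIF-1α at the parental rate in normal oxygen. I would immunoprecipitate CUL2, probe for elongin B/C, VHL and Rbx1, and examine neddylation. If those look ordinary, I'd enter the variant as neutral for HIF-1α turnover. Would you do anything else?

I would proceed as you describe. I ask for more when a neutral entry rests entirely on an intact, neddylated complex. That reasoning fails for CUL3 E358Q, which forms such a complex with SPOP in cultured cells while leaving EWS–FLI1 undiminished.

Your premise already answers the functional question. HIF-1α turns over at the usual speed, with no wild-type CUL2 to cover for the variant and no overexpression to compensate for it. Any limiting fault in substrate recruitment or ubiquitin delivery would have slowed that turnover. A cullin titration or a VHL–substrate binding assay is therefore unnecessary for this entry.

Here is how I would finish the work.

1. Harvest edited and parental cells grown at similar density and oxygen tension.
2. Immunoprecipitate CUL2 from equal amounts of lysate, with a control antibody alongside, and blot for the partners you named.
3. Compare the neddylated fractions, using a lysis method that preserves the modification.

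File those blots as your description of the complex, and enter the variant as neutral for HIF-1α.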